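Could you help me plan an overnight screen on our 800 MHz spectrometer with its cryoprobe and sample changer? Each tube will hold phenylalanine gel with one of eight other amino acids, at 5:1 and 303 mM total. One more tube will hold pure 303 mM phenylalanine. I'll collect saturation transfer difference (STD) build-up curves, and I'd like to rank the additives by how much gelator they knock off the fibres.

Add a tube of 253 mM phenylalanine alone and make it your reference, since that matches the mixtures' gelator content. Ranking by STD loss would mislead you: phenylalanine's response falls whether these gels stiffen, soften or stay the same, including when an additive enters the network.

Queue quantitative proton spectra with a coaxial standard and a 10-second recycle delay. Treat initial STD slopes within about 10% of the new reference as unchanged. Follow up lower ones with wet-gel carbon-13 cross-polarisation magic angle spinning for incorporation and rheology for stiffness. Rank displacement by extra dissolved phenylalanine.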